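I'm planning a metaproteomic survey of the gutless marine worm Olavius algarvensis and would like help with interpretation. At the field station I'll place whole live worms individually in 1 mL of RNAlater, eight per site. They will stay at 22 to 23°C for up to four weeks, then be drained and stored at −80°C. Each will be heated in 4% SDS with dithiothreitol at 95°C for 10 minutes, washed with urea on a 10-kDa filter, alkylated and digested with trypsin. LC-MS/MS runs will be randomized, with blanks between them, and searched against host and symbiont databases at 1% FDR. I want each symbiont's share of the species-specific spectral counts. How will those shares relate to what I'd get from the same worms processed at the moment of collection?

My first thought is whether proteins could degrade over four warm weeks. To move the shares, degradation would have to remove a sizeable part of one partner's identifiable peptides while sparing the others, so I need to consider how quickly the preservative acts. These worms are only about 0.2 mm thick, with the symbionts just beneath the cuticle. Salt should reach them within seconds to minutes, and a millilitre overwhelms a worm of roughly a microlitre or less. Concentrated ammonium sulfate precipitates proteins and strongly suppresses proteolysis, leaving little time for digestion or new synthesis. Even an occasional cut would leave most tryptic peptides intact, provided the fragments stayed on the filter. Since each share sums over many proteins, a few fragile ones would barely affect it.

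Next I wonder about selective recovery. Could draining discard symbionts, or could salted tissue extract unevenly? The bacteria are enclosed by the cuticle and their proteins are precipitated in place, so substantial loss seems unlikely from an intact worm. Hot SDS with dithiothreitol should dissolve both host and bacterial material, and there are no crosslinks to reverse. The urea washes will remove the residual salt before digestion. I don't see a likely route to a large species bias there either.

So I expect the shares to closely match those from immediate processing, with the same dominant symbiont, Candidatus Thiosymbion, a similar number of identifications and no meaningful drift over the four weeks. Any storage effect should be smaller than ordinary variation between worms, although rare symbionts with few spectra will be noisy and may swap ranks under either treatment. I would go ahead as planned and read the shares as approximate contributions to symbiont protein at collection.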